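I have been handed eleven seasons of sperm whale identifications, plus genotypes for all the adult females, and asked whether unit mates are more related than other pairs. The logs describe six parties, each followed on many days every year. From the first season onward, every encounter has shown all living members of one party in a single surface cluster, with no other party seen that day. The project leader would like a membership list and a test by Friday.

My starting point is the standard rule, which links whales identified within two hours of each other in at least two years. Is there any reason to distrust it over eleven seasons?

It goes wrong because it can only add links. Two units that slowly come together get listed as one for the whole record, and two matrilines that often travel apart can look like one cohesive family. If either were possible, I would want yearly association networks and their modularity before fixing the list.

Both possibilities, though, require some members of a listed unit to have spent time away from the others. These logs show the whole party at every encounter, right from the beginning, and the sightings are frequent enough for that to mean something. Different parties never share a day, so the rule cannot join them either. Pooling the years hides nothing, and I will use the rule as it stands.

First, I will list the pairs identified within two hours of each other, keep those that qualify in two or more years, and take the connected sets as units. The genotypes stay closed until then, so that kinship cannot influence membership.

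Second, I will estimate relatedness for every genotyped pair and build a matching matrix, with one for unit mates and zero for other pairs.

Third, I will correlate the two matrices. Pairs sharing a whale are not independent, so I will shuffle whale identities in one matrix, moving rows and columns together, and recalculate the correlation 9,999 times. The one-sided p-value is the proportion of correlations, counting the observed one, that are at least as large as the observed value.

Finally, I will send the list, the mean relatedness within and between units, the test result and the number of whales sampled per unit.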